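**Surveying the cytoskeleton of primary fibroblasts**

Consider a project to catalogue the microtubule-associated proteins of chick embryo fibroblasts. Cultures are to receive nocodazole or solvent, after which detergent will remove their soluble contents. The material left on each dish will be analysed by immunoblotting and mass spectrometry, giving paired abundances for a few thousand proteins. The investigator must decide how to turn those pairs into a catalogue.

The customary approach counts whatever disappears with tubulin, but it overlooks binders that remain attached to something else. In U2OS cells, dynein, dynactin, BICD2 and LIS1 actually become more abundant in the residue after nocodazole. Recruitment to the nuclear envelope probably accounts for this, though other sites may contribute. Whether chick fibroblasts behave similarly needs checking.

Begin by blotting replicate residues, at equal cell equivalents, for tubulin, the dynein subunit DYNC1LI1 and a histone. Use the histone for loading and tubulin for drug action, giving dynein neither role. If tubulin fails to drop, adjust the dose and examine the extraction. Dynein that drops with it is detectable by depletion, although other proteins may still relocate. Steady or increased dynein means that unchanged candidates also deserve microscopy.

Next, order the proteins by depletion, saving those that increase. Image candidates in treated and control cells, both intact and extracted. Enter those that decline with tubulin and decorate microtubules, and exclude a suspected binder only after examining its images.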